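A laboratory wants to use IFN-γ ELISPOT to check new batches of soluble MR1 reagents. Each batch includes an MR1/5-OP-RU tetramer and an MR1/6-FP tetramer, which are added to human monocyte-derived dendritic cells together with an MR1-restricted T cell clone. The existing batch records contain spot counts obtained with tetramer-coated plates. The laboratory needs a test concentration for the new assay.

Start from how a spot arises. Coated tetramer is recognized directly. Dendritic cells add another route, because they take up tetramer and can transfer its ligand to their own MR1. Silence on plastic therefore cannot establish silence in coculture.

Write the control count as C(d) = B + U(d), where B is the count from both cell types without reagent and U is the excess at dose d. Treating 6-FP as background assumes U is always zero. Yet with dendritic cells, U can become positive at high doses. Its cause is unknown and the evidence rests on one clone, so it must be measured.

It follows that you should titrate both tetramers at matched concentrations, with dendritic cells present, from well below 0.1 pM to the highest intended dose. Calculate C(d) − B at each dose and report where it exceeds replicate scatter.

The agonist response saturates, so fit response = bottom + (top − bottom)/(1 + (EC50/d)^h), with slope h and half-maximal dose EC50. Test batches where this response is clear but unsaturated and U is indistinguishable from zero.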